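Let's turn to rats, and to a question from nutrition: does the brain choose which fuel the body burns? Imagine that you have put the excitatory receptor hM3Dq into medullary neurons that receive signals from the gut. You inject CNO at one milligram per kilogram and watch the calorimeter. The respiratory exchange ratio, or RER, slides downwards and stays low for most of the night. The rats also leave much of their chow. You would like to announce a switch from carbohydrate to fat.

But think about an animal whose whole metabolism has been turned down. It cools, eats little and draws on its fat, giving you the same trace. In mice, this ordinary dose can drive brainstem neurons hard enough to cause such a torpor-like state. Giving CNO to animals without the receptor won't expose it, because it comes from the very cells you are activating. You have to activate them more gently and see what survives.

First, give the rats three days to settle into the chambers, and record three more as baseline. Write down the room temperature, because housing below thermoneutrality favours cooling.

Second, and this matters most, compare vehicle with 0.03, 0.1, 0.3 and 1 milligram per kilogram. Yes, the bottom dose is about a thirtieth of yours. Take body temperature before each injection, at two hours and at twenty-four.

Third, do the arithmetic, with gases in millilitres per hour. RER is VCO2/VO2. Expenditure in kilocalories per hour is (3.941 × VO2 + 1.106 × VCO2)/1000. Fat oxidation in milligrams per hour is 1.67 × (VO2 − VCO2). You need that last number because a bigger slice of a smaller pie may be no extra fat at all.

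Fourth, plot every hour. Expenditure can recover long before RER does, leaving the daily mean looking innocent.

Fifth, build your claim on the lowest dose that works without lowering either expenditure or temperature. Report the higher doses separately, and if nothing separates the effects, say that they occur together.

Finally, eating less lowers RER anyway. So remove food an hour before a daytime injection, and ask whether RER drops below the vehicle plateau, remembering that slower stomach emptying could still contribute. Before you say satiety, test conditioned taste avoidance, since a warm rat can still feel sick.

These doses come from one circuit in male mice, and rats are less prone to torpor, so your own series must locate the threshold. Even cooling with reduced expenditure only suggests torpor.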